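A drug milled with a carrier may look successfully incorporated by thermal, diffraction and infrared tests, and a hurried analyst would weigh out doses. Yet much of a fragile drug can be lost, probably through heat and shear at impacts. None of those signs establishes how much remains intact. Agreement counts for little when every method overlooks the same possibility.

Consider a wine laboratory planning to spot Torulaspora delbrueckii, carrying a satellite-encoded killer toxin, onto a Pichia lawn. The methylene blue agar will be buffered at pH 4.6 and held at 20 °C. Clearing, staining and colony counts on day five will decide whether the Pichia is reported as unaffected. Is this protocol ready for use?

The three scores correspond to the three powder tests. They detect inhibition or death, leaving changes in living cells as unexamined as the drug content. Any resulting error will favour "unaffected".

Such a change occurs in Kodamaea ohmeri, which can respond to the Klus killer yeast with a late, white, raised halo enriched in elongated cells while all three scores stay negative. For Pichia this is only a suspicion, but the protocol cannot exclude it.

Add a cured producer, obtained with about 5 µM cycloheximide and checked for loss of satellite RNA and killing. Incubate beyond day five, using a known halo-forming pair to guide the endpoint. Even if no ring appears, sample beside both spots and from distant lawn, and count elongated and normal cells by a fixed criterion. A toxin-linked change should be absent beside the cured strain. Without these observations, report "no killing detected; morphology not assessed".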